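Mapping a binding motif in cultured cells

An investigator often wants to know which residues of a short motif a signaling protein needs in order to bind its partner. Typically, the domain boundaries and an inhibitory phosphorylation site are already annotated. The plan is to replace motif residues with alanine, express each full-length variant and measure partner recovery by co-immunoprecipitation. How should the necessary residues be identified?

Partner recovery from cells reflects regulation as well as contact. An alanine substitution can abolish binding by raising distant inhibitory phosphorylation, which at least partly explains why GEF-H1 S399A, overexpressed in HEK293T cells, loses IKKε.

To check another protein, run each nonbinding mutant beside wild type, the inhibitory-site alanine mutant and the double. Measure partner and inhibitory-site phosphorylation relative to precipitated bait. Judge single mutants against wild type, and the double against the inhibitory-site mutant. Whenever binding returns, even incompletely, leave that residue off the list of necessary ones.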